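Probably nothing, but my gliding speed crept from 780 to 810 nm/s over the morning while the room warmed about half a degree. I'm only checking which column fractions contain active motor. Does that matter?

No, that doesn't matter for finding active fractions. The change is just under 4%, and motor speeds commonly rise by around 5 to 10% per degree near room temperature, so half a degree plus a little warming from the microscope accounts for it. There's no need to correct or repeat anything.

Gliding speed also depends fairly little on motor density once there's enough to move filaments, so it's a poor guide to where your peak is. To choose which fractions to keep:

- Score how many filaments bind per field and what proportion glide smoothly, using the same filament concentration and waiting time. Two or three fields per fraction is plenty.
- If several fractions look equally good, dilute them five- or tenfold and try again. The richest ones will still support gliding.
- Compare with your gel before pooling. A strong motor band with mostly stuck filaments suggests dead heads or a contaminating binder, so keep that fraction separate.

Just don't rank a late fraction above an early one because it ran 30 nm/s faster. If you later want to compare speeds between preps or constructs, measure the temperature at the stage and interleave the samples. For today, keep the fractions on ice and carry on.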